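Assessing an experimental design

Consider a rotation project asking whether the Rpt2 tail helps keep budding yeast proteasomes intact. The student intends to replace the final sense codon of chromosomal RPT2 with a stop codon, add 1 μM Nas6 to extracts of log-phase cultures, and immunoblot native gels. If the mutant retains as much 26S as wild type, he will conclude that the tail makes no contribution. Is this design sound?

The design can give a false negative. Rpt2 lacking one residue can resist Nas6 as well as wild type does, perhaps because its tyrosine still binds or because the defect is too small to detect. Removing all three residues of its HbYX motif exposes dissociation, takes no extra work and leaves enough 26S to assay. The response is visibly weaker than that of Rpt3 or Rpt5 tail mutants. The student should move the stop two codons earlier and compare that strain with wild type at 0, 0.1 and 1 μM Nas6.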